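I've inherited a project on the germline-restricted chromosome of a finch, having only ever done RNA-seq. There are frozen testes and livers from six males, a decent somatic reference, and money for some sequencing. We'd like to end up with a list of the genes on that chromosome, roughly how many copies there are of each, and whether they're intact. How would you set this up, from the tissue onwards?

I'd sequence testis and liver DNA from each male with short reads, then put long reads into the best testis. The germline-restricted chromosome (GRC) is absent from liver, so each bird is its own control. Most GRC genes are copies of ordinary chromosomal genes, and only some testis cells carry it, usually as one copy that is eliminated before sperm form. Expect a small fraction of autosomal coverage.

Keep the tissue frozen while dividing it, and reserve some testis for RNA. Extract about 20 mg with a high molecular weight kit such as Nanobind, using wide-bore tips and no vortexing, and aim for fragments over 40 kb. Make PCR-free 150 bp paired-end libraries, at about 60x for testis and 30x for liver. If money is tight, do three birds properly. Estimate GRC coverage from these before ordering PacBio HiFi: at a tenth of autosomal depth, 100x buys only 10x on single-copy GRC sequence.

Use KMC or meryl to find 31-mers present in several testes and absent from all livers. Assemble the HiFi reads with hifiasm and use those markers to pick out GRC contigs. Also map the short reads to your reference and look for testis-specific variants and excess depth, which catch genes the assembly misses. That alone gives a useful gene list if long reads prove unaffordable, but says much less about intactness.

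Annotate the contigs with miniprot using zebra finch proteins. For copy number, divide each gene's normalised testis excess over liver, measured on exons, by the depth of single-copy GRC sequence in that bird. Cross-check with GRC-specific k-mer counts, which work better for low-copy or diverged genes.

Score each copy as intact, disrupted, partial or unresolved, confirming stops and frameshifts in the reads. A gene running off a contig end is unresolved, and you should expect many, because GRCs assemble in pieces. Excess depth confined to exons can mean either an intronless retrocopy or a complete copy whose introns are too diverged for short reads to map. Check the contigs or long reads for introns, and look for directly joined exons in a separate splice-aware pass with GMAP, since standard long-read alignment can miss retrocopies. Testis RNA-seq reads carrying GRC variants will then show which copies are expressed.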